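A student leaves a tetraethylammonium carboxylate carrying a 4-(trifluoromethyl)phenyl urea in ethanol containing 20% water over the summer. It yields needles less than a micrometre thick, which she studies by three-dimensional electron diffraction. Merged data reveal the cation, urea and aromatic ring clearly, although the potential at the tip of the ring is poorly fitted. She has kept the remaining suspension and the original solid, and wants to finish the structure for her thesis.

The CF₃ lies para to NH in a basic salt that spent months in wet solvent.

Question 1. Why is splitting the fluorine sites premature?

Under these conditions the group may have hydrolysed to COOH. Restraints can impose CF₃ geometry on the wrong atoms, and leftover misfit is easily blamed on dynamical scattering. Little is known about how often conversion happens, so she must check directly.

Question 2. Which observations would identify the substituent?

She should calculate a difference potential map without the terminal atoms. A flat carbon with two neighbours subtending about 123° suggests carboxyl. Three maxima separated by about 106°, or an annulus, suggest CF₃. Because her bond lengths may be imprecise, she also needs high-resolution negative electrospray spectra of the supernatant and rinsed needles. A loss of 23.998 Da relative to the original solid marks conversion.

Question 3. What follows from each outcome?

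Carboxyl calls for two oxygens, a fresh count of protons and cations, and a new compound name. Confirmed fluorine permits a two-orientation model. A mixed model requires both species in the needles themselves.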